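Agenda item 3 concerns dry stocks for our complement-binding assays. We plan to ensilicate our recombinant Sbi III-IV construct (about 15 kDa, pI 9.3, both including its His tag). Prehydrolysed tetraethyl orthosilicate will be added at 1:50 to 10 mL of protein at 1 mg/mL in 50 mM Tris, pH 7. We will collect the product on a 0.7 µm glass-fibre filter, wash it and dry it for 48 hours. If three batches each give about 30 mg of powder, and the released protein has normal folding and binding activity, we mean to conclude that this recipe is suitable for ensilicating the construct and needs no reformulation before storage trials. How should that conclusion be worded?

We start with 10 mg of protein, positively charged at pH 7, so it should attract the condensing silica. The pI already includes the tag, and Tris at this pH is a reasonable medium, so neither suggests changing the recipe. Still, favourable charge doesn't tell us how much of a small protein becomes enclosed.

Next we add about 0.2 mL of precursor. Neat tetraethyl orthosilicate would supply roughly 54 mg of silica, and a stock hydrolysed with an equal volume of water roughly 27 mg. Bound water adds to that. These sums don't establish the loading, but they do show that 30 mg is a sensible weight for 10 mg of protein plus its silica. Is there any reason to think the powder formed while leaving the protein behind? That would be a concern for a protein with little attraction to anionic silica, or with an additive that precipitated silica independently. Ours is more than two pH units below its pI, in plain Tris, and is itself the obvious agent for drawing silica into aggregates large enough to filter. Its small size matters little once it is inside them.

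We would also have direct evidence. Washing should remove free protein, so what we release afterwards was held in the powder, and normal folding and binding show that it survived the process. Three batches make that repeatable. Shelf life is for the storage trials.

We should write: "The recipe reproducibly ensilicates Sbi III-IV, giving about 30 mg of powder that releases folded, active protein, and needs no reformulation before storage trials." We can go ahead, noting protein released per milligram as a routine baseline.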